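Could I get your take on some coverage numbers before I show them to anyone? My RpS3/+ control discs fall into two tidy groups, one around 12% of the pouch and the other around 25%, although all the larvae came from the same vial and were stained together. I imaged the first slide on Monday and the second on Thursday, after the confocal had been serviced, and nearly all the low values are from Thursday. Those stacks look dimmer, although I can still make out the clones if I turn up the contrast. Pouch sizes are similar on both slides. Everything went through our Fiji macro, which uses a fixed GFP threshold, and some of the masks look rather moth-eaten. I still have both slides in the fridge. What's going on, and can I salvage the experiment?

This is almost certainly a thresholding artefact, and you can very probably salvage it. Thursday's stacks are dimmer, so real clone pixels fall below the fixed GFP cutoff, giving moth-eaten masks and low coverage. The service probably changed the laser output or alignment, or reset your settings. Fading or poorer mounting of the second slide is the other possibility.

To confirm it, hand-trace the clones in three or four discs from each day, with filenames hidden and contrast adjusted. If Thursday's values rise to meet Monday's, you have your answer. Also compare the metadata for laser power, gain, pinhole, detection window and bit depth.

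The cleanest fix is to reimage both slides in one session, soon, along with any experimental slides you want to compare. Let them warm to room temperature in the dark, then set the brightest clones just below saturation. If both slides now look alike, the microscope was responsible. If the second is still dim, the difference is in the slide.

I would also change the macro to subtract background, apply a Gaussian blur of 1 to 2 pixels and calculate a threshold within each pouch, for example with Otsu. Check it against your tracings and inspect every overlay, because automatic thresholds can invent clones in nearly empty discs. Rerun all genotypes the same way. If the slides have faded, this may well rescue the existing stacks, with blinded hand tracing or ilastik as a fallback.

Hold off showing the current numbers, and don't simply drop or rescale Thursday's values. Even 25% is provisional until you have checked Monday's masks. It is also worth telling whoever runs the confocal, as they can measure whether the laser power has changed.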